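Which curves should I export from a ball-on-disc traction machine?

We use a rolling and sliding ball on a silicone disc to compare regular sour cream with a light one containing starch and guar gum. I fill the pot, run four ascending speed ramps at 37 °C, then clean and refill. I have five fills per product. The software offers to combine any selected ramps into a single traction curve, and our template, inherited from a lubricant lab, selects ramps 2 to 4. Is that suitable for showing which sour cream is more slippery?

Export all four ramps separately. That template suits a stable oil, where early changes come from the surfaces settling. Your sour cream is itself being changed by shear and warmth, whatever the contact geometry. Ramp 1 is the closest you get to intact product. A starch-and-gum recipe can lose proportionally more friction as it is worked, so ramps 2 to 4 may show two similar products even if they started far apart.

For each product and speed, add the five ramp 1 coefficients and divide by five, and take their standard deviation. Do likewise for each later ramp. Plot both products against log speed on four graphs, keeping the slow end. For each fill, also calculate (μ₁ − μ₄)/μ₁ at the low-speed peak, if your range reaches it.

To check the disc, look at successive fills on the same cleaned one. If the high first ramp keeps coming back, permanent wear is not the explanation. If it occurs only on a new disc, conditioning is likely, and omitting it is reasonable.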